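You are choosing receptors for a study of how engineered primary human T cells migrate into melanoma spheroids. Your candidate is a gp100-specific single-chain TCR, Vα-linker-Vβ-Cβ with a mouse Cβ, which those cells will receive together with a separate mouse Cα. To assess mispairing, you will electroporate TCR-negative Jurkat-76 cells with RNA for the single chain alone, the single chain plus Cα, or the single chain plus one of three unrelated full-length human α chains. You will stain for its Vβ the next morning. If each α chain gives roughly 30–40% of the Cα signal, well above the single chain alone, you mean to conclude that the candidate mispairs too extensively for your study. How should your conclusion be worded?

I first need to know whether anything besides mispairing could bring this Vβ to the surface. Jurkat-76 has no receptor of its own to contribute staining, and the single chain alone controls for escape without a partner. A clear increase with each of three unrelated α chains is hard to blame on background or one unusually sticky Vα. Variation in RNA delivery could move the percentages, but would hardly create that pattern. I would believe that human α chains can pair with this construct.

What I doubt is the step from that capacity to its extent in my cells. In each test sample, the human α chain is the only partner available to the single chain, and the single chain is the only partner available to it. Both are supplied as abundant RNA, with no other receptor competing for CD3. Even a poorly favored pair could accumulate overnight under those conditions.

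My engineered primary cells will be different on both sides. The single chain will have mouse Cα available, which should be favored by its mouse Cβ, while the endogenous α chain will have its own β partner. A receptor that mispairs heavily there and one that mispairs only when deprived of its proper partner could both give 30–40% here. That figure compares surface expression in separate samples, so I cannot read it as the fraction of receptors mispaired.

Nor can I declare the candidate clean, since competition may be incomplete. Simply adding Cα and staining Vβ again would not settle it, because both assemblies carry that Vβ. I would need to distinguish the partners on the cells I will actually use.

I would write: “The single chain can pair with human α chains when mouse Cα and competing β chains are absent; the extent in primary T cells is undetermined.” I am confident these data alone do not justify rejection. I would retain the candidate and measure its association with endogenous α in primary cells coexpressing mouse Cα.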